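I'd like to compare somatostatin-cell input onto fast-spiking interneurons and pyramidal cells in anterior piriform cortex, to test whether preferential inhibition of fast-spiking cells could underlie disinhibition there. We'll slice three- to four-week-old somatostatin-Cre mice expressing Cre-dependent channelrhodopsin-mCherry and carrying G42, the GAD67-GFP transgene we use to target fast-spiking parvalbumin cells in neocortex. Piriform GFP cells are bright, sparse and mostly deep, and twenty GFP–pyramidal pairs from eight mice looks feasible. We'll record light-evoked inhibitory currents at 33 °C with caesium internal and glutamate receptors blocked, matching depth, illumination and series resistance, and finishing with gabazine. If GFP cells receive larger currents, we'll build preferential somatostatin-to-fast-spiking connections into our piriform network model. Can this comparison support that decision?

Let's start with what could make one cell's current look bigger. Channelrhodopsin expression varies between slices, but pairing at matched depth and illumination handles that. Glutamate blockers remove excitatory recruitment, and gabazine confirms the receptor. Distal inhibition onto pyramidal dendrites will be underestimated even with caesium, so the weights would describe input as seen at the soma, which a model can accommodate.

Then there's the step from green cells to fast-spiking cells. You can recognise pyramidal cells by shape and position, but the interneurons' identity rests entirely on what G42 labels in neocortex. It's a GAD67 transgene, so nothing ties it directly to parvalbumin or fast spiking. Its selectivity depends on how its regulatory sequences and insertion site behave in the local cell types, and that needn't carry over to piriform. Do bright, sparse and deep help? That fits fast-spiking cells, but deep piriform also contains regular-spiking multipolar and somatostatin cells.

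Would the recordings reveal a mistake? A photocurrent surviving gabazine would flag a GFP cell that itself expresses channelrhodopsin, but other interneurons would pass unnoticed. And caesium blocks the potassium channels that make spikes fast, so you can't reliably classify firing. You could get a convincing difference across all twenty pairs and assign it to the wrong cell type. That matters, because suppressing perisomatic inhibition does something quite different in a network from suppressing dendritic inhibition.

So as planned, the comparison would establish larger currents in G42 cells, which isn't enough for your model. Before collecting pairs, I'd record fifteen or so piriform GFP cells across a few mice with potassium internal, at the same age and depths, measuring spike width, maximum rate and adaptation. I'd also stain piriform for parvalbumin, using neocortex in the same sections as the positive control. Run the pairs with G42 only if those cells prove overwhelmingly fast-spiking. Otherwise, you'll need targets identified by their firing before that connection goes into the model.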